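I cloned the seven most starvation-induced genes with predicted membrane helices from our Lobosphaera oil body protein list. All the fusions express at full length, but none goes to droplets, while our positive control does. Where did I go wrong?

Most likely at the selection step, since full-length fusions and a working control suggest the assay is sound. I'd rerank by abundance in the oil body fraction, using length-normalised spectral counts or iBAQ.

1. Membrane helices tend to select contaminants. A droplet has a monolayer over oil and cannot hold a normal membrane-spanning protein. Its residents use hairpins, amphipathic helices or lipid anchors, and although hairpins can be predicted as transmembrane helices, your filter favours ER and plastid proteins.
2. Induction says little about location. Starvation also induces transporters and lipid enzymes that work elsewhere, while real coat proteins may barely be induced.
3. The tag or host could be hiding a real one. Swap the tag end only for abundant candidates, and bear in mind that a foreign host may lack a binding partner.

To tell these apart, revisit your images and see where the seven rank by abundance. Low abundance with a clear ER or plastid pattern points to contamination. If you have no reference data, run oil bodies, total extract and membranes in triplicate before cloning more.

Next, set aside obvious contaminants and choose six to ten of the most abundant proteins found in every replicate, with or without predicted helices, favouring homologues of known droplet proteins and avoiding plastid transit peptides. Use enrichment to break ties, but include a few unenriched ones, since even the major lipid droplet protein can show no enrichment in a crude prep from starved algae. This ranking is a rule of thumb, so give enrichment more weight if that protein is strongly enriched in yours. Tag both ends in parallel, and expect only a minority to localise. Keep any ER-localised lipid enzymes on your list, as they may work at droplet contact sites.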